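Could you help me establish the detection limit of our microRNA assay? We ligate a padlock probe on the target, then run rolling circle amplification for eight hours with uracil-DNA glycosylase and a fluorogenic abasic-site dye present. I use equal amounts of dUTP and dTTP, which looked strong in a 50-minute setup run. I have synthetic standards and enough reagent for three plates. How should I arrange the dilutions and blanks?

The dUTP fraction that shines most early in this chemistry is usually not the one that shines most after hours. High fractions lead for about 100 minutes, whereas those under roughly 2% finish brighter. Calibrating at 50% could therefore give you the detection limit of an unnecessarily dim assay.

Spend the first plate on that choice. Test 0, 0.5, 1, 2, 10 and 100% dUTP at constant dUTP plus dTTP, using a low standard, a middle standard and no-target blanks. Record all eight hours, subtract the matching dUTP-free signal and compare endpoints. Expect something near 1%, but check the low standard carefully, since this pattern is not established across templates and scarce target may limit synthesis.

Use the second plate to replicate the best fraction and its neighbors, including lower fractions if 0.5% won.

On the third, run replicate dilutions and at least ten no-target blanks in the chosen mix. Estimate the limit as the concentration whose eight-hour signal equals the blank mean plus three standard deviations.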